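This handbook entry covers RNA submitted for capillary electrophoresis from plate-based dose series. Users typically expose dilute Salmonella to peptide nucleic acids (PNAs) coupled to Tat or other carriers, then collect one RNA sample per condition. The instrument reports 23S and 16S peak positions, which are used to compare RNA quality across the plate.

1. Lyse stabilized cells for 5 minutes at room temperature using 0.5 mg/mL lysozyme in TE (pH 8.0). Hot formamide can give Tat-PNA samples misleading rRNA sizes.
2. Add 3.5 volumes of RLT, bring ethanol to 60%, and use miRNeasy columns. Lysis is decisive, because these columns do not rescue formamide extracts.
3. Validate with every intact conjugate, because free Tat and other carriers' conjugates can look normal.
4. Overlay treated and untreated traces at each dose, and confirm alignment on a denaturing gel, because the evidence comes from gels under narrow conditions.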